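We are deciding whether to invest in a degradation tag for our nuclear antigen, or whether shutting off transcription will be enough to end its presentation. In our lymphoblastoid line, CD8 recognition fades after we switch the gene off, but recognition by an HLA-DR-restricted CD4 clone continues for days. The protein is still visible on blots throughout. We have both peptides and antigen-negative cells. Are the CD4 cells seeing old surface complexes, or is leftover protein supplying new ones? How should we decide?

Your decay curves cannot distinguish those explanations. Erase the surface epitopes and see whether they return with the gene off. A sufficiently long, cold acid treatment can do this for class II as well as class I. A brief wash may leave old class II complexes behind, and switching the gene on again would only add a slow accumulation phase.

1. Prepare three cultures from fully presenting cells: expression maintained, expression just stopped, and expression stopped 48 hours earlier. Keep an unstripped portion of each.
2. Wash in PBS, then suspend gently in 0.131 M citric acid plus 0.066 M Na2HPO4, pH 3.1. Leave on ice for 20 minutes.
3. Add excess complete medium, wash several times, and reculture under the same expression conditions.
4. Collect matched samples immediately, during the first day and over several days. Give each 10 minutes in 1% paraformaldehyde and 10 minutes in 0.2 M glycine, then wash, so that nothing recovers during the readout.
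5. Mix 100,000 targets with 2,000 T cells and measure interferon-gamma after 18 hours. Titrate peptide to exclude saturation.
6. Calculate (stripped − antigen-negative)/(unstripped − antigen-negative). Inspect the raw values too, as the ratio becomes unreliable when unstripped recognition approaches background.

Since few class II epitopes have been validated, require near-zero initial recognition, adjusting exposure if necessary. Also confirm survival and stimulation by peptide-pulsed stripped cells.

Base your decision on the delayed strip. Immediately after shutoff, even class I can recover transiently, probably from residual messenger RNA and internal complexes. After 48 hours it should recover very little. Substantial class II recovery then, with protein still present, points to continuing supply from that protein and supports trying the tag. If class II returns only with expression maintained, long-lived surface complexes are the likelier explanation, and the tag is unlikely to help much.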